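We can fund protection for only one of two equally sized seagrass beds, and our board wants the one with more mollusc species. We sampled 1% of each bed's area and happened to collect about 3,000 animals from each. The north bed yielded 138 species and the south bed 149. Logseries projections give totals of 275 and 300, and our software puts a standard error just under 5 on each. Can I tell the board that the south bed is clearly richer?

Recalculate both errors from your counts and areas before ranking the beds. Yours match Fisher's species-count variance, which plateaus at α ln 2 and overlooks the 99% of each bed left unsampled.

For each bed, test the logseries fit and solve s = α ln(1 + n/α), using its s species and n animals. With sampled area a and bed area A, take ω = aα/n and S = α ln(1 + A/ω). Put U = S − s, x = a/(a + ω) and X = A/(A + ω), and compute

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

The variances are about 310 and 350, so each standard error is near 18. Adding the variances for these independent surveys gives a difference of 25 ± 50 species at 95% confidence, where your software implies ±13.

Tell the board that the data do not establish which bed is richer, and either sample more or decide on other grounds. Even this wider margin assumes that the logseries holds across each bed and leaves out spatial clumping.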